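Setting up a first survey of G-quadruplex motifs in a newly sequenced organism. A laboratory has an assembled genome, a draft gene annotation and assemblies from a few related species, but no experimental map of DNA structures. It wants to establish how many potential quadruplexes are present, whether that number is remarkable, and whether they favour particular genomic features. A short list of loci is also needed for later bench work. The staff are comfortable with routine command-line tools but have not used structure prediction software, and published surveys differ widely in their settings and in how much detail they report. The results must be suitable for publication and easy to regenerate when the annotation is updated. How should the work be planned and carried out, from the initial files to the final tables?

I would build one scripted Snakemake workflow, with versions and settings recorded.

1. Check assembly quality, GC content and repeats, excluding gaps and contaminants.
2. Scan both strands with G4Hunter (window 25, threshold 1.2, then 1.5), merging overlaps. Cross-check with pqsfinder.
3. Scan 100 to 1,000 shuffled genomes identically, preserving dinucleotide composition within 1-kb windows, and compare related species. Genome-wide shuffling smooths away G-rich patches, which can inflate enrichment. The best window size is uncertain, so also report 200-bp and genome-wide results.
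4. Intersect motifs with promoters, exons and introns using bedtools. Test against GC-matched regions, correcting for multiple testing.
5. Choose 10 to 20 conserved loci found by both predictors for circular dichroism in potassium, with mutated controls.
6. Export coordinates, counts, densities and observed/expected ratios with intervals, calling the motifs putative.

Keep scanning separate from annotation, so updates rerun only the feature analysis and shortlist.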